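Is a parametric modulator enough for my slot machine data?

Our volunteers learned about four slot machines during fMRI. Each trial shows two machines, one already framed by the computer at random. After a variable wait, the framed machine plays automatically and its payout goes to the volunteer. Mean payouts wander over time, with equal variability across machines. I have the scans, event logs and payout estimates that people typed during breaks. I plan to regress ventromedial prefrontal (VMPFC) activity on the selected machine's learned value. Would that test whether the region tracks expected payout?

Yes, it would. The case that needs more is the one where volunteers select the machine themselves. Their confidence in having picked the better one then grows with its value and can account for an apparent VMPFC value effect, so it has to be rated and modelled alongside value. In your task, the computer has made the selection before the display appears. The volunteer has no decision to judge right or wrong, so your plan is appropriate.

Start with the learning model. Initialise every machine at the middle of the payout range. After each play, update the framed machine using Q ← Q + α(payout − Q). Choose the learning rate α that minimises the squared difference between the model's values and the typed estimates, and plot the two together to confirm that the fit is sensible.

Next, run your normal preprocessing and set up a first-level GLM with one event for the display and another for the payout. Give the display two mean-centred modulators, the values of the framed and unframed machines, both taken before the update. Turn serial orthogonalisation off so that their order does not matter. Modulate the payout event by the prediction error, payout − Q.

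Convolve these regressors with the haemodynamic response, include head motion and slow drift terms, and look over the design matrix for strong correlations between display and payout regressors.

Finally, take a VMPFC mask from an atlas or separate data. Extract each person's mean coefficient for the framed machine's value and test those coefficients against zero across the group. Report the effect size and its interval, and correct any additional whole-brain search for multiple comparisons. If the effect is reliably positive, you can say that VMPFC tracks expected payout.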